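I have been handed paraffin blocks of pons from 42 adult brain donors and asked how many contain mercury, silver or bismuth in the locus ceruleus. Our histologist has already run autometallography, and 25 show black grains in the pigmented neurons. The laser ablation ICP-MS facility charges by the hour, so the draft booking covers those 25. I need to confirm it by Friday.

The booking has to cover all 42. The stain is more sensitive, but it develops only reactive inorganic deposits, whereas ablation measures an element in any form. I should plan for roughly half or more of my 17 unstained cases to show a metal, usually silver. That expectation rests on thin evidence, so I will calculate our own rate as ablation-only cases divided by 17, with a binomial interval.

I will map silver-107, mercury-201 and bismuth-209 on adjacent sections, compare the same side, and score without seeing the staining results. Then I will report all four combinations. Provided the controls pass, metal without grains suggests a form that cannot be developed. Grains with a blank map suggest deposits below the ablation limit, so the maps cannot serve as a screen either. Double negatives get the label "undetected."

Where both are positive, I have only candidates for the grains. Before calling them silver, I will restain a neighbouring section after potassium cyanide treatment, under our cyanide safety rules. Loss supports silver, and persistence points to mercury or bismuth.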